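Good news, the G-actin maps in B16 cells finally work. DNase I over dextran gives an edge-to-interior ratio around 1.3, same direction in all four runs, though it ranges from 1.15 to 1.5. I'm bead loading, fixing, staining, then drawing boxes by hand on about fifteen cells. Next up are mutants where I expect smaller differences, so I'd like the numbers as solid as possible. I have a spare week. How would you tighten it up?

I'd spend the week automating the measurement and finding where the variation comes from. Four runs agreeing in direction is encouraging, but that spread could hide a modest mutant effect.

1. Replace the boxes first, using your existing images. Segment on dextran, then compare a band 0 to 2 µm from the protruding edge with one 5 to 8 µm in, excluding ruffles, vesicles and nuclei. Divide summed intensities, and freeze the rules before seeing mutants.
2. Check background subtraction, flat-field correction and channel registration. Dextran is dim at the edge, so small errors move the ratio considerably. If the ratio tracks loading brightness, set a minimum loading threshold.
3. Run three wild-type coverslips on each of two days, with 30 to 40 cells apiece and identical recovery, fixation and permeabilization times. Disagreement within a day points to handling, while disagreement between days points to cultures or reagents.
4. Load two colors of fixable dextran together once. Their edge-to-interior ratio should be 1.0, and any departure estimates your imaging bias.
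5. DNase I also labels filament pointed ends and mitochondria. For each genotype, wash monomer out of live sister cells before fixing (3 minutes, 1% Triton in cytoskeleton buffer with 10 µM each of phalloidin and taxol). Divide extracted by unextracted DNase I per band, without dextran. A higher interior fraction means 1.3 probably understates enrichment, while a higher edge fraction inflates it.

For the mutants, include wild type in every run, ideally marked and mixed on the same coverslip, and analyze blind. Compare differences within runs, counting each run as one replicate. If day effects dominate, that pairing and extra runs will help more than extra cells.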